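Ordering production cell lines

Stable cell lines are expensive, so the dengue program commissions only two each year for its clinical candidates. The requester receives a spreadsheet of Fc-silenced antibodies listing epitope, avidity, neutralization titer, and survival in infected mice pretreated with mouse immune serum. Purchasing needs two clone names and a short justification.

Ordering the spreadsheet's winners could leave a useful drug unfunded, because antibodies that fail against mouse serum may overcome human serum's enhancement.

1. Obtain at least two human sera from primary infections with nonchallenge serotypes, to resemble patients' antibodies.
2. At each serum's peak enhancement on K562 cells, divide infection with candidate by infection without. Across epitopes, low ratios suggest protection better than avidity or neutralization does.
3. Retest every candidate in mice given those sera, since the ratio has thin support. Order from these results, using mouse-serum survival only for additional ranking.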